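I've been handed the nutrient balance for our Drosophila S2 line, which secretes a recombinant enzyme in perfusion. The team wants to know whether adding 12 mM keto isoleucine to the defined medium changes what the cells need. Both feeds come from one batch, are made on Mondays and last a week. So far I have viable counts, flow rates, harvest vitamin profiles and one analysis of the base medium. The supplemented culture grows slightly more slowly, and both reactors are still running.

I need to know what each reactor actually receives, and the base analysis predates the addition. Keto isoleucine can deplete riboflavin even in fresh medium, possibly by well over half near this dose. That would inflate my uptake estimate. Since riboflavin supplies respiratory cofactors, it might also affect growth. The evidence is slight and concerns CHO medium, so I can't borrow a correction factor.

First, I'll measure riboflavin in both finished feeds, together with pH, osmolality and keto acid concentration. A labeled internal standard will separate real loss from ion suppression. I'll target the vitamin itself, because breakdown products may not show up.

Next, I'll follow cell-free portions through a week of our real storage and feeding conditions, and under reactor conditions. Those results will set our hold times.

If the loss exceeds assay variability, I'll try excluding light and adding the keto acid at the last moment or through a separate line. I could also replenish riboflavin or run an equally low control. None of these fixes is proven, so each needs an assay.

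Then I'll calculate q = D × (Cin − Cout)/Xv from perfusion rate, each culture's measured inlet and outlet, and viable density, subtracting chemical loss inside the vessel. Before blaming the supplement directly for slower growth, I'll see whether restoring any missing riboflavin changes it.

Other nutrients worry me less. Thiamine can form adducts when warm without being noticeably depleted. Cysteine can form thiazolidines that probably remain usable, so its free concentration may understate supply.

Since this is a different formulation, I'll also run fresh medium at several additive doses and flag LC-MS signals that track dose with R² above 0.8. I'll set aside those eluting within 0.1 minutes of the additive as possible ionization artifacts.

If riboflavin matches between the media throughout use, I won't need a remedy.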